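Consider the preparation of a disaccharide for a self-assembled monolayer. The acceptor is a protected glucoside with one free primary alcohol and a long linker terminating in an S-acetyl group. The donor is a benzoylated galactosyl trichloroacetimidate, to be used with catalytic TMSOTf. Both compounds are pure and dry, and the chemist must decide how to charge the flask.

Thioester-bearing acceptors are at risk when a thioglycoside is activated in their presence, probably because the thiophilic promoter attacks both sulfur groups. Such couplings call for activating the donor first. Here the donor is an imidate, activated by a Lewis acid without any thiophile, so ordinary premixing is appropriate.

Combine the acceptor with about 1.2 equivalents of donor in dry dichloromethane over molecular sieves. Cool to −20 °C, add 0.1 equivalent of TMSOTf, and follow the reaction by TLC. Quench with triethylamine, then purify and characterize the disaccharide as usual.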